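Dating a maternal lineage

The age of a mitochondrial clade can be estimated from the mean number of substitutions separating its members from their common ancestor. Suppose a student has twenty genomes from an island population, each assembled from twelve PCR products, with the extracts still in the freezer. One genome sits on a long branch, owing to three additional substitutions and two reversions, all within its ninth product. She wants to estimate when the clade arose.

She must first establish that this individual belongs in the clade. Changes clustered in one product suggest that two samples were joined. Reproducing product nine cannot settle this: although usually the intruder, it may be the only authentic piece.

From the original extract, she should re-amplify and sequence all of nine, plus lineage-defining sites in at least one other product, and classify each independently. If only nine changes, she replaces it entirely. If the majority changes, she resequences the genome and reassesses its membership. Dating can proceed once both sides fit one lineage.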